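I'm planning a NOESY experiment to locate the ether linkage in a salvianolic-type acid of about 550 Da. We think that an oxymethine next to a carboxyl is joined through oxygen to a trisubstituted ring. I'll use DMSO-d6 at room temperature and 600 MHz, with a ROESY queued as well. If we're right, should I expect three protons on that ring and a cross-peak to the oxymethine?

Many would fear a near-zero NOE at this molecular size, but your ROESY covers that.

Both experiments, however, depend on two particular signals being observable. When either partner in a correlation is smeared into the background, the correlation goes with it, however close the atoms are.

Unfortunately, the oxymethine and the aromatic proton ortho to the ether are the very ones that can vanish from these acids in DMSO-d6, while everything else stays crisp. Conformational exchange is suspected, but hasn't been demonstrated. You might see two ring protons and no cross-peak, and abandon a correct structure for a tetrasubstituted one.

The count in this solvent is a lower bound, so complete it before starting the long runs. Add a few microlitres of D2O, repeat the proton spectrum, and recount against the formula, searching both regions for new broad singlets. If sites are still unaccounted for, record HSQC and HMBC near 328 K. Then decide the ring substitution, and look for your cross-peak under conditions in which both protons are visible.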